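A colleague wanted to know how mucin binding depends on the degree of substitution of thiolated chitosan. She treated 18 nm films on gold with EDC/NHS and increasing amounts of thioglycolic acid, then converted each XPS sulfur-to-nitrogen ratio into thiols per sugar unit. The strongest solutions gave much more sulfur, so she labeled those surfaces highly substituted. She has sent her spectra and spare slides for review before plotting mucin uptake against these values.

Sulfur spectra from such slides combine everything near the surface, including grafted thiol, buffer residue and thiol bonded to gold. In excess, the reagent can apparently displace adsorbed chitosan. Her highly substituted surfaces may thus be partly stripped metal, and her plot could describe mucin binding to that.

She should verify the coatings before calculating anything. This means comparing dry ellipsometric thickness with a buffer-treated slide and including Au 4f in the quantification. Thinning with increased gold excludes a condition even if its sulfur spectrum looks clean, because these changes precede detectable thiolate. An S 2p component at 162 eV excludes it too. Displacement has only been inferred, but these checks reveal damage whatever its cause.

Excluded slides must receive no degree of substitution. Subtracting thiolate will not repair the number, as the remaining sulfur need not be attached to chitosan.

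For intact slides, she can plot uptake against total sulfur multiplied by the 164 eV area fraction, using a control without EDC/NHS to assess adsorption. Nitrogen is an unreliable denominator because EDC adducts contribute to it.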